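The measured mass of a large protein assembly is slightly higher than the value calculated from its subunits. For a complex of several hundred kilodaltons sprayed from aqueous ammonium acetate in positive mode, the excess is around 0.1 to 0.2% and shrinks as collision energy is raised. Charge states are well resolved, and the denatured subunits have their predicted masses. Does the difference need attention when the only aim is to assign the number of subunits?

No, an excess of 0.1 to 0.2% is normal for a native assembly of this size, and you can go ahead with the assignment. Large complexes retain some water, buffer and salt through the gentle conditions that keep them intact. The drop in mass with collision energy is what you expect as that material is shed, and the correct denatured masses show that the subunits themselves are as predicted.

For scale, the excess on a 500 kDa complex is 0.5 to 1 kDa, whereas one additional 25 kDa subunit would add 5%. Choose the stoichiometry whose calculated mass lies just below the measured value. With well-resolved peaks, the charge assignment should be secure, and the correct one gives the smallest spread of masses across the series.

Take the mass from the peak tops in the best desolvated spectrum that still shows plenty of intact complex. Report measured and calculated values together, give the activation conditions, and attribute the difference to residual solvent and adducts. There is no need to keep raising the energy until the numbers agree, since the complex may start ejecting subunits first.

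The excess would matter for counting only if two plausible combinations of different subunits fell within a kilodalton or two of each other. In that case, isolate and dissociate the complex, and use the ejected subunits and the better desolvated stripped complexes to distinguish them.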